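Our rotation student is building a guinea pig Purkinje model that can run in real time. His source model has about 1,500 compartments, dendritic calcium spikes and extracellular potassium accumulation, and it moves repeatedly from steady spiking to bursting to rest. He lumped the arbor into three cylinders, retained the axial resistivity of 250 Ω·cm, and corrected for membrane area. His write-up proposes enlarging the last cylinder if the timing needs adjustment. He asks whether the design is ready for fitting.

The design needs one more compartment. Lumping shortens the path between the somatic and dendritic spike generators, so the cell will probably skip steady spiking and alternate between bursts and rest. Extra load at the far end is unlikely to repair that.

He should put a long, thin coupler between soma and chain, with dendritic channels and smooth-dendrite capacitance. A diameter of 3 µm and a length of a few hundred micrometers are reasonable guesses, but his high resistivity favors the shorter end. For each geometry, he should compute C, the original dendritic area over the reduced area, and multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by it.

Length deserves the most attention. He should increase it if bursts begin immediately, and explore both directions if they disappear. He can then fit tonic duration, starting with the potassium accumulation coefficient divided by C.

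This recipe has had little validation, so he should confirm all three phases against the source, with no calcium spikes during steady firing and one per burst.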